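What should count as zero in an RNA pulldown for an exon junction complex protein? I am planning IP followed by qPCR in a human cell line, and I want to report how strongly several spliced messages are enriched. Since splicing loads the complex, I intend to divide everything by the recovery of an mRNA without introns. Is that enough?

It is enough only once you show that this mRNA sits at background. Both eIF4A3 and Casc3 crosslink to the human intronless class above controls, although more weakly than to spliced RNAs. A little real occupancy is the leading explanation, with brief encounters and unmapped splicing as the less likely alternatives. Any enrichment of your denominator gets divided out of your targets, and weak ones can disappear.

The picture is not the same in every lab, and certain intronless messages appear negative, so test yours. Add a matched irrelevant-antibody IP, and assay two or three intronless candidates alongside your targets in three biological replicates.

With near-perfect amplification, percent input is 100 × f × 2^(Cq_input − Cq_IP), where f is input volume over IP lysate volume. Divide the specific value by the control value for every RNA, and report both.

Keep a reference whose ratio stays around 1. If it runs higher, see whether depleting your protein lowers its recovery, and begin by trying each target's own control value as background.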